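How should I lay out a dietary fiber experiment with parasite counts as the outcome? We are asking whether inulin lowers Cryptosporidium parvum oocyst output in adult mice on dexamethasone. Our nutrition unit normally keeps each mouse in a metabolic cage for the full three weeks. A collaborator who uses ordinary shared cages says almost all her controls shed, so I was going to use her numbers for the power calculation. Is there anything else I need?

Her numbers may not survive the move to metabolic cages. In this model, living alone can weaken the infection itself. Expect a little over half of isolated controls to shed, with output down several-fold or much more. A modest dietary effect could disappear among the zeros.

Use ordinary cages with four marked mice each, and randomize diets to cages. On sampling days, put each mouse in a clean beaker for roughly ten minutes, then return it to its companions. Average its counts over time, zeros included, take log(mean + 1), and compare diets using cage means.

Base power on controls housed exactly as yours will be. Multiply the usual animal number by 1 + 3ρ, trying several values for the cagemate correlation ρ.

If metabolic measurements make isolation essential, assume 55–60% will shed, and see whether the design still works at 40% with much smaller counts. Nobody knows why housing matters, and the magnitude is poorly established, so try some controls in your intended cages first.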